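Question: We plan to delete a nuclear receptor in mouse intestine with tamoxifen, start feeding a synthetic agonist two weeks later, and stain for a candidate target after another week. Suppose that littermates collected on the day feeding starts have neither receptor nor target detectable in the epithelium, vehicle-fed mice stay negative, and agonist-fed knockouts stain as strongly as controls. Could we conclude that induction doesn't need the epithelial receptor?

Best answer: Most people would ask about incomplete deletion, but your receptor would be undetectable before feeding began.

A subtler issue with timed knockouts is that tissue can retain a state acquired earlier. If a dietary ligand has switched a gene on before its receptor is removed, expression may last for weeks and pass for independence. That happens with Stra6 in the brain vessels of mice reared on vitamin A-rich chow, probably because old protein persists. There, you have to withhold the vitamin, delete the receptor and then refeed.

However, that requires some expression to carry over. Your target would be absent when the receptor was already gone, so the final staining must have arisen afterwards. Run the experiment as planned, and read that result as showing that this agonist can induce the target without the epithelial receptor.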